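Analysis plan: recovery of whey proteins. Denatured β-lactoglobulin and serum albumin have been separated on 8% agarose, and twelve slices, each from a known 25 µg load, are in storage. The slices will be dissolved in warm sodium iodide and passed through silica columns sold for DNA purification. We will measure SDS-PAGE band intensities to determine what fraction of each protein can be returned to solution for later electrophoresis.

Slices will receive fresh 1% DTT before heating in 5 M NaI and 1 M NaCl (final concentrations), with the pH just below 5 to modestly favor the small β-lactoglobulin. Without early reduction, protein apparently binds but resists elution, and DTT in the eluent alone is insufficient. An empty flow-through will therefore not count as recovery. After an absolute ethanol rinse, we will elute with 0.1% SDS in 20 mM Tris, pH 8, and quantify eluates against input dilutions. Because the benefit's size is uncertain, matched slices will omit DTT.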